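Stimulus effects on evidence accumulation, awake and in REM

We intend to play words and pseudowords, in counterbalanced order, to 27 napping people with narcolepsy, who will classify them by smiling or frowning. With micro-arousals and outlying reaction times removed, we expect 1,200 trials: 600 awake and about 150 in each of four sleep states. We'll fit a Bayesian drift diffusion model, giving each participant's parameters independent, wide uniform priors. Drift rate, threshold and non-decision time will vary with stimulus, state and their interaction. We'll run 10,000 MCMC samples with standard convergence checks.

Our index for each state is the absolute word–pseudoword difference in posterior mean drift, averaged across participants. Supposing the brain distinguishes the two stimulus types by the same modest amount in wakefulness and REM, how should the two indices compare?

If the true word–pseudoword difference is the same in both states, you might expect matching indices. That would require estimation noise to be negligible, or at least similar in the two states.

The trial counts rule this out. Each participant supplies about 11 trials per stimulus awake, but only about three per stimulus in REM. Those three must inform drift, threshold and non-decision time, and independent, wide priors provide no pooling across people. REM drift estimates will be roughly twice as noisy from the counts alone, and possibly much worse where the data barely constrain them.

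Signed errors would tend to cancel across participants, but taking absolute values first turns noise into a positive contribution. As a rough illustration, a true difference of 0.3 with errors of SD 0.4 awake and 0.8 in REM gives indices of about 0.4 and 0.7. Counterbalancing, good convergence and more MCMC samples do nothing to remove this bias.

A better approach is to fit a hierarchical model and examine the posterior of the signed, group-level stimulus-by-state interaction, simplifying the threshold and non-decision terms where defensible. Subsampling waking trials to the REM counts and refitting would show how much inflation sparse data produce.

As planned, the REM index should come out larger than the waking index, probably substantially, even though the brain distinguishes the stimuli equally well in both states.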